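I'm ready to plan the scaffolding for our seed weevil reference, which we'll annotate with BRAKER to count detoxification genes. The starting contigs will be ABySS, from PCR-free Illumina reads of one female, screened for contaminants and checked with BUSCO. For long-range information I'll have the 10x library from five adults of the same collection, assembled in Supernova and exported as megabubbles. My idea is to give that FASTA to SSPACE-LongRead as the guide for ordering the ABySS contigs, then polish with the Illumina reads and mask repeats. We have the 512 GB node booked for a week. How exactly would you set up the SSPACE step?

What must this assembly get right? It must represent each gene once, because you will read extra copies as detoxification family expansions. One female and PCR-free reads are a good start. Contaminants are screened, and I doubt memory will be the limit.

Is the guide only a neutral source of order? Megabubbles output writes alternative haplotype arms as separate records. Five adults also contribute up to ten haplotypes to an assembler that expects two. One locus may therefore appear in several guide sequences.

What does SSPACE-LongRead do with those? It treats each as an independent long read. As I understand its repeat handling, it can also place a contig more than once when that contig appears in different contexts. Allelic guide records could thus turn one ABySS contig into several scaffold copies. I am sure about the redundant guide and less sure how much duplication would follow.

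Would later steps catch it? Polishing does not remove copies. Repeat masking generally leaves low-copy genes alone. BRAKER would annotate them as paralogues, and your BUSCO check came before scaffolding. That risk bears directly on your result, so I would change the guide.

I would re-export Supernova with style pseudohap and remove the remaining haplotigs with purge_dups, since pooling will leave some. Then run SSPACE-LongRead with the ABySS contigs as -c and the purged guide as -p. Set -l to 1, because a nonredundant guide usually supports each join only once. I would start with -i at 90 and leave the link ratio at its default.

Before polishing, audit the placements so that every ABySS contig appears only once, and remove any extra placements. Total length excluding Ns and duplicated BUSCOs should stay essentially unchanged. Only pass the scaffolds to BRAKER once that holds.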